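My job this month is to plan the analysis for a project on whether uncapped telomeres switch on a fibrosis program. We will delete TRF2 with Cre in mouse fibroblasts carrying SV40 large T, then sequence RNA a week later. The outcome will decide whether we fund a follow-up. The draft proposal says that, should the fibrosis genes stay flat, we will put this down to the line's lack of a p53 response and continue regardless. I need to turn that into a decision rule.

What catches my eye is that the fallback assumes silent p53 targets in large T cells that have lost TRF2. Those are just the cells in which Cdkn1a is one of the top induced genes, the p53 set rises and proliferation stops. As drafted, we could throw away a real negative result by appealing to a silence that our own data contradict.

So I will examine the p53 targets before I look at fibrosis.

First, I need triplicate cultures of deleted cells, undamaged cells and Cre-only cells, all harvested around day seven. I will confirm the deletion in those same cultures, since a failed deletion would make any flat result meaningless.

Second, I will rank genes by differential expression against each control and test the Hallmark p53 set for enrichment. I will also plot Cdkn1a, Mdm2 and Gdf15 for every replicate. If sequencing is delayed, qPCR for those three will answer the question.

Third, I will test the fibrosis genes and read them in that light. If they rise, the fallback is unnecessary. If they are flat while the p53 targets rise together, I will record that the fibrosis program was not induced in cells with responding p53 targets. I cannot then say that large T shut the pathway down.

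A joint rise would not tell me that p53 is at full strength, and fibrosis genes might need more activity than this line supplies. With funding at stake, repeating the deletion in nonimmortalized fibroblasts is a sensible way to confirm such a negative.

Finally, if the p53 targets are also flat despite good deletion, our questions about the p53 response go to primary cells.

I am striking "continue regardless" from the proposal. A flat fibrosis result will trigger one repeat in primary cells, and we will fund the follow-up only if the program appears there.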